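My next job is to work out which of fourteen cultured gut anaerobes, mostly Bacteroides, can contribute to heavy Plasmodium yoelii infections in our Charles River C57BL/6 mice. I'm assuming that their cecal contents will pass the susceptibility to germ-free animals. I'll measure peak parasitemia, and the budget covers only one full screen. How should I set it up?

Germ-free recipients are tempting, but responding to whole contents doesn't mean they'll respond to an active isolate. Bacteroides that restore susceptibility in vancomycin-treated Charles River mice can fail in germ-free or untreated other-vendor animals. They probably need partner bacteria, although that isn't established. My one screen belongs in treated mice from our colony, and I should copy the procedure whole.

I'll give vancomycin at 0.25 g/L in drinking water for two weeks, changing it weekly, and check that it depletes my candidates. After stopping it, I'll gavage 200 µL of one isolate daily for eight days, then challenge. Each day's dose will come from a 10 mL, 48-hour anaerobic culture resuspended in 1 mL of saline, so I must stagger the cultures.

I also need untreated and antibiotic-only colony mates, and the latter must stay resistant. A hit may bring parasitemia back to roughly the untreated level. I'll call it able to contribute, without calling it the natural driver. I'll reserve the colony mice first.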